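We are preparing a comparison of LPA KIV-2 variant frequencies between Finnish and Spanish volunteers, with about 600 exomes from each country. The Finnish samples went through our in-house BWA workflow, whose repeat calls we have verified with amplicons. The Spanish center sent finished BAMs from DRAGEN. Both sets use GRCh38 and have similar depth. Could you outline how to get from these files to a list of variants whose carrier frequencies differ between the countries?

Country and alignment pipeline coincide in your design, so a processing difference could pass for a population difference. Each pipeline decides which reads land in KIV-2 and which land in similar kringles nearby. A shared realignment to one unit preserves those losses and intrusions, and sharing a genome build does not guarantee identical reference files.

Begin by returning the Spanish data to paired FASTQ, either from the center's originals or by grouping each whole BAM by read name and converting it. Remap all reads genome-wide with exactly the Finnish aligner version, options and reference. Remapping only the LPA slice would retain the original selection. You could forgo remapping only if a subset gave matching calls by both routes.

Then extract both cohorts using strict boundaries matched to each person's KIV-2B status, keep multimappers, realign and call. Check amplicon agreement separately by center and subtype, since your Finnish validation does not establish Spanish accuracy. Near-universal KIV-2B variants in either cohort would suggest misassigned reads. Once those checks pass, compare carrier proportions, correcting for multiple testing.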